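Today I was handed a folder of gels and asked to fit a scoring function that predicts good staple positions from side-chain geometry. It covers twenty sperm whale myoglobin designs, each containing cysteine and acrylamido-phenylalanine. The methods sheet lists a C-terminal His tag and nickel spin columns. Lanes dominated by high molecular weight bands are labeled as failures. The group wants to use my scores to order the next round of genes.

I can't train on these labels yet. With this residue, tagged protein purified on nickel can oligomerize even at good positions, so my function could learn a purification artifact. I'll ask for the designs to be remade with TAA before the tag, purified by cation exchange at pH 6.0, and incubated overnight at pH 8.5. Then I'll relabel them by stapled monomer fraction and fit. Support for the tag effect is narrow and its cause is unknown, so we'll begin with a few supposed failures, prepared both ways.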